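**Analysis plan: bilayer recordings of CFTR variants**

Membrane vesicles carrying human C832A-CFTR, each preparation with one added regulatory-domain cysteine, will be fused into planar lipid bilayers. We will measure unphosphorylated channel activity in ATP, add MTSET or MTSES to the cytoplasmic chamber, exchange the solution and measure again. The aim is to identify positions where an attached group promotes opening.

We will first record C832A alone, because MTSET can raise its activity two- to threefold regardless of phosphorylation. Testing against no change would therefore produce false hits, even after solution exchange.

For each bilayer, F will be mean leak-subtracted current after MTSET divided by that before. A hit must significantly exceed the parent's F, and may reach roughly ten- to twentyfold.

The MTSES arm will be withdrawn, since 50 µM can inhibit the parent severely and irreversibly. Because findings differ between laboratories, we will verify both parent responses in our bilayers.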